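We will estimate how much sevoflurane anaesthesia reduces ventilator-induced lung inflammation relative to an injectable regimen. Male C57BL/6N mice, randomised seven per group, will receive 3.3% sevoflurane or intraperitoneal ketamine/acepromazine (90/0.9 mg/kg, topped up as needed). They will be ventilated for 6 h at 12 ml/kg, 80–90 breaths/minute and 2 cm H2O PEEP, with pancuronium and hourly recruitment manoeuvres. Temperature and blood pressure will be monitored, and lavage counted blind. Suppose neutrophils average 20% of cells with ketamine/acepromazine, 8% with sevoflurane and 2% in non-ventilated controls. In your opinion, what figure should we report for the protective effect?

Let's start with what this comparison relies on. Ventilating at a fixed volume was established in lungs with similar starting mechanics, so that equal volume means roughly equal stretch. Could sevoflurane break that assumption? It is a bronchodilator, but healthy mice have little airway tone to relax, ketamine also dilates airways, and resistance mainly affects peak pressure rather than alveolar stretch. We would need a substantial difference in aerated lung volume, which matched PEEP, paralysis and hourly recruitment make unlikely. If compliance diverges later because one group is less injured, that is part of the effect we want.

Next, the lavage differential works as an inflammation index in lungs whose resident macrophages provide a fairly stable denominator. Do ours qualify? Ventilation can make macrophages harder to wash out, but with unchanged neutrophil numbers, moving from 20% to 8% would require nearly three times as many other cells in the sevoflurane lavage. That is implausible here. If those cells stay constant, the neutrophil-to-other-cell ratios are 0.25, 0.087 and 0.020, giving about a 71% reduction in the excess, close to what the percentages give.

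Now we subtract the baseline. Ventilation adds 18 percentage points under ketamine/acepromazine and 6 under sevoflurane, so we prevent 12 of 18.

We should report that sevoflurane reduced the ventilation-associated rise in lavage neutrophil share by about two thirds (67%) relative to ketamine/acepromazine. Alongside it, we give the observed 20% versus 8%, which is 12 percentage points, or 60% before baseline subtraction.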